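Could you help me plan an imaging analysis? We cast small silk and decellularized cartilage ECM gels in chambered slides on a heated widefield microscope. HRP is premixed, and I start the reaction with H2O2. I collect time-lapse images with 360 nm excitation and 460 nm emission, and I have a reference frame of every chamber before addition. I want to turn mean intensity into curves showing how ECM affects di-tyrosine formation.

The most important addition is a set of chambers containing ECM without silk, given both HRP and peroxide. The reaction can dim ECM's native fluorescence for about ten minutes, more strongly at higher peroxide doses. A reference frame or peroxide-free chamber cannot capture that, and bright silk may conceal it in a mixed gel.

1. Cast silk alone, every blend, and ECM alone at each matching concentration. Keep reagent doses, sample depth and exposure identical. Include ECM without HRP to track drift under your illumination.
2. Image just before peroxide, immediately after, and at intervals of five minutes or less. Take the earlier frame's intensity as F(0), unless addition appreciably dilutes the sample, in which case use the first frame afterward.
3. Subtract F(0) from each silk and blend series to obtain S(t) and B(t).
4. Average the reacting ECM replicates and find their dimmest time, tmin, for each batch and concentration.
5. Starting at that frame, compute E(t) = F(t) − F(tmin) for each ECM chamber. Record the lost intensity, D = F(0) − F(tmin). You cannot resolve crosslinking during the dimming.
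6. Overlay B(t) and S(t) + E(t). An excess could reflect crosslinks between silk and ECM, or silk reducing the dimming. Images cannot separate these, so subtracting ECM from a blend need not recover silk's share.
7. Add D to each blend's plateau as a rough check, since the true loss inside blends is unknown. Any conclusion that changes is unresolved.
8. Check gelation mechanically, because ECM can brighten without setting.

Evidence for this behavior is limited to one ECM source. Test your cartilage preparation at several peroxide doses, with and without HRP. If it never dims, subtracting the starting intensity is enough.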